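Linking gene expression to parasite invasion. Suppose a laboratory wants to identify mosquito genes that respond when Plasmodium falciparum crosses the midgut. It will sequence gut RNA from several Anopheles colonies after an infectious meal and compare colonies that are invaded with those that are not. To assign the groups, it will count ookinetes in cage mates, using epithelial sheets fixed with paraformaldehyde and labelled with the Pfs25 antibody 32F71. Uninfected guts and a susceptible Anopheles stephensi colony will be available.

The expression comparison is only as good as the group assignments, and this stain cannot be assumed to supply them. The antibody 32F71 does not reveal ookinetes in paraformaldehyde-fixed sheets. Heavily invaded colonies would be labelled uninvaded, and their responses attributed to something else. Uninfected guts give no warning, because they look the same.

The evidence is confined to one protocol, using FITC-labelled antibody and strain 3D7A. An altered epitope, poor antibody penetration and masking by autofluorescence are all possible causes, and none is established. Each laboratory should therefore test its own procedure before sequencing.

First, give an infectious meal to the susceptible A. stephensi. Susceptibility matters because some blanks are real. For example, 3D7A does not invade the Panama laboratory strain of Anopheles albimanus.

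Second, collect guts at 24–32 hours and process them exactly as the study samples will be processed, alongside uninfected guts. Keep part of the infected cohort and count its oocysts on day 10.

Third, compare the results. Accept the stain if ookinetes appear within the epithelium and the uninfected guts are blank. Reject it if the sheets are blank and oocysts are plentiful. Repeat the feed if both are blank. Staining of homogenates or early oocysts is no substitute, since neither shows that an invading ookinete can be seen in place.

Without an accepted stain, measure invasion histologically. Collect blood-fed guts from each colony at several times between 24 and 48 hours. Cut each completely into 2 µm sections, stain with Giemsa, and inspect every section at 400× and 1000×. Trace parasites across adjacent sections to avoid counting them twice, and record those within the epithelium apart from those yet to enter.

A different antibody or fixative may help, but must pass the same test. Until one protocol has done so, assign colonies to the sequencing groups by their section counts.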